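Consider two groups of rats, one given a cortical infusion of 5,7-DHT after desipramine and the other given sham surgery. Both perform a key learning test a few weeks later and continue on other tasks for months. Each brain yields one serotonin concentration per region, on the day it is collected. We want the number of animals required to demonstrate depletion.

Most people would enter the initial depletion into a power calculation for the final assay. However, a brain collected at time t reads, as a percentage of sham,

Y = 100 − D(t) + error.

The deficit D shrinks, probably because surviving raphe neurons regrow axons. Orbitofrontal D is roughly 80 at three weeks and near zero beyond three months. Medial prefrontal D shrinks only partly.

With n rats per group, the difference has standard error SD × √(2/n). For 80% power at two-sided alpha 0.05, D must equal about 2.8 standard errors. Solving, with a small-sample correction, gives

n ≈ 16 × (SD/D(t))² + 1.

Taking SD = 30, D = 80 requires four rats, D = 10 requires 145, and no n suffices at zero.

Therefore t must fall at the key test. Since collection is terminal, power a separate, identically infused cohort with its own shams for that date. Expect late orbitofrontal values near sham, and exclude no rat for them. These deficits are thinly supported and define no curve, so pilot other times or doses.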